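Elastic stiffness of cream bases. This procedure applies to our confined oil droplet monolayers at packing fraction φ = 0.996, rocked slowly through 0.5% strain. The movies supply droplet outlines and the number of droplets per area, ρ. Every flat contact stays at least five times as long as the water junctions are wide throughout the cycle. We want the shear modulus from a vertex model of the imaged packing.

1. Keep the usual neighbor exchange cutoff, ℓ = 2√((1−φ)/ρ). It can trigger exchanges too late when flat contacts shrink to about one junction width, where they may suddenly collapse. Ours stay five times that long, so recalibration would change nothing.
2. Build the model from the measured outlines and interfacial tension, then relax it, because leftover forces would distort the response.
3. Apply 0.5% strain in small increments, relaxing after each to match the slow rocking.
4. Report the slope of shear stress against strain, since the deformation is elastic.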